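Heat-inactivating the plasma in an artificial blood meal changes how a mosquito and its Wolbachia respond. In Aedes albopictus naturally carrying Wolbachia, abdominal Wolbachia transcripts rise above sugar-fed levels six hours after a meal with unheated plasma. With heated plasma, they do not. Hundreds of host genes also differ at least twofold between the two meals, most of them higher with unheated plasma. If you compare only sugar with a heated meal, you can conclude that blood has no effect on something that does respond to it.

The experiments at risk use an artificial meal to learn what blood feeding does to gene expression or symbionts. Look for "heat-inactivated" or "56°C" in your feeding protocol or on the supplier's label, especially before reporting no change.

Heating causes the difference. One possible explanation is that it destroys complement. Another is that it alters other plasma components and so changes how much is eaten or how quickly it is digested.

Whichever is right, feed a matched unheated meal alongside the heated meal and the sugar control. Split one batch of plasma, heat half at 56°C for 30 minutes, and leave the rest unheated. A workable recipe is 500 μL of either portion with 500 μL of the same washed red cells. Most genes that respond to the unheated meal move in the same direction with the heated one. Each meal also produces responses that are not detected with the other, so keep both in the comparison.

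To check your own system, feed all three diets to one cohort and collect about four pools of five abdomens per group at your usual sampling time. Run RT-qPCR for your target genes and, where relevant, Wolbachia groEL against a host reference such as RP49, then compare the two blood meals directly. This measures Wolbachia RNA, so add DNA qPCR if your claim concerns bacterial numbers.

The effect is established for human plasma at six hours. Whether it extends to serum, other blood sources, later times, other mosquitoes, introduced Wolbachia strains or vector competence is uncertain, so run the check in those settings before assuming that heating is harmless.

If your question concerns only the heated diet, or the check's confidence interval excludes any difference that matters for your readouts, the heated meal is adequate, and you should name it in your conclusion. Otherwise, include the unheated group and report the two meals separately before making a claim about blood feeding.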